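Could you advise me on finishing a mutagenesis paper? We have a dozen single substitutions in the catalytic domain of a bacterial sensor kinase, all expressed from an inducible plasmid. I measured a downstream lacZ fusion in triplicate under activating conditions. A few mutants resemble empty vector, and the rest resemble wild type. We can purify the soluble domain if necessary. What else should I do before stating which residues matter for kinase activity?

Most people would add replicates and run a Western blot. The blot is useful for your defective mutants, but neither step clears the others, because a greatly weakened kinase can still drive the entire lacZ response. Reducing inducer might expose defects, but that remedy is unproven here and would need checking with known weak variants.

Put your effort into the purified proteins.

1. Prepare the apparently normal variants first, plus wild type and a control whose phosphoaccepting histidine is replaced by alanine. If there is an attached receiver domain, replace its accepting aspartate with alanine in every construct.
2. Establish when wild-type labeling with [γ-32P]ATP is linear, and sample equal amounts of each protein within that window, in three or more runs.
3. After SDS-PAGE, divide background-subtracted radioactivity by Coomassie signal. Express each slope over time relative to wild type.
4. Pick a threshold outside the spread of wild-type preparations, with 50% as an arbitrary first choice.

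Publish both measurements. Clearly reduced autophosphorylation makes a residue important even when lacZ is normal. Reserve "unimportant under these conditions" for mutants that clearly pass both tests.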